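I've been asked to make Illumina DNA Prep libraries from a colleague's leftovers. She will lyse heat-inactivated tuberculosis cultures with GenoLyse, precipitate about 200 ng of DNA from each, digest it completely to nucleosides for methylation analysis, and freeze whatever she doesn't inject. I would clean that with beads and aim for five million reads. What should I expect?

My instinct says that the processing leaves nothing to sequence. That instinct can mislead, because a readable remnant sometimes outlasts rough handling. Brain sections digested with protease for expansion microscopy can still be usefully restained, possibly because some antibody targets persist. Likewise, GenoLyse's alkali seems certain to prevent tagmentation, yet after precipitation and bead clean-up its extracts can sequence as well as CTAB extracts, for unknown reasons.

Such a reprieve requires that the feature being read still exists in some form. Here it won't, because complete digestion to nucleosides removes the chains themselves. There will be no strands to pair, nothing for the beads to recover and no order of bases to read.

So I expect no genomic library, and I needn't run a pilot to find out. I'll decline the leftovers and ask for undigested DNA, as I normally would.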